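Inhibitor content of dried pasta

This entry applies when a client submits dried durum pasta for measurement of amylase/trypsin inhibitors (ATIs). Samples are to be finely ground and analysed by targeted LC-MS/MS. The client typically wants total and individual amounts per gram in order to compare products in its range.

1. Do not select an extraction by protein yield. Hot propanol/Tris/DTT dissolves abundant protein, yet with acetone precipitation it gives lower ATI totals than ammonium bicarbonate in some wheat flours.

2. Begin with bicarbonate. Extract 50 mg of powder twice in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 22°C, 30 minutes). Centrifuge (3,550 × g, 25 minutes), pool the supernatants and vacuum-dry them for digestion.

3. Run one representative pasta through this and the propanol workflow, three times each, with labelled peptide standards. The ranking varies between laboratories even for flour, and processing may alter it.

4. Convert to amounts per gram of pasta, correcting for aliquots. Otherwise, precipitating 1.5 mL of a 2 mL extract creates a false loss of one quarter.

5. Inspect individual inhibitors too, because totals can conceal opposing shifts. In affected flours, propanol reads distinctly low for 0.19, 0.53 and WASI but high for WCI.

6. Fix one workflow so that products are treated alike. Accept propanol if it equals or betters bicarbonate for the client's targets, and otherwise use bicarbonate.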